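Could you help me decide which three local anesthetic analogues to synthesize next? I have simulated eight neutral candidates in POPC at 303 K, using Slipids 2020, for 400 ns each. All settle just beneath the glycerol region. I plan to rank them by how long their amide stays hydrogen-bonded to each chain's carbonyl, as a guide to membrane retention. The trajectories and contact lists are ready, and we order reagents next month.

Your ranking depends on where those carbonyls sit, so settle that before fitting lifetimes. Slipids 2020 describes POPC headgroups better than the original does, but distorts the start of sn-1 and levels the two esters. That could change which carbonyl an amide reaches. Area per lipid and overall order error will both conceal it.

First, simulate pure POPC with each version, using Verlet lists, particle-mesh Ewald, dispersion corrections and 1.4 nm for both cutoffs.

Second, and most important, obtain each ester's mean distance from the midplane. You want |z(sn-2)| − |z(sn-1)| above zero by more than its block-averaged error, meaning sn-1 is deeper.

Third, calculate S = ⟨3cos²θ − 1⟩/2 from each C–H bond's angle θ to the membrane normal, and compare each chain separately with NMR. Expect the update to have about four times the sn-1 error, with spurious gaps exceeding 0.02 between paired hydrogens at C2 and C3.

Finally, rerun your candidates with the original if it passes. The expected ester offset rests on structural reasoning, and effects on solutes are untested, so give priority to analogues that rank well under both versions.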